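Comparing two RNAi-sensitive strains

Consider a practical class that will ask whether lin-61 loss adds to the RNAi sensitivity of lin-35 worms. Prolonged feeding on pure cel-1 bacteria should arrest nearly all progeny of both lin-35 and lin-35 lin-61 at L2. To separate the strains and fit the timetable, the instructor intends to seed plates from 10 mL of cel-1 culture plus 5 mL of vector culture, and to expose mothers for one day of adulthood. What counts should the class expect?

Among 100 progeny, students should find only about five arrested in lin-35 and roughly fifty in the double, clearly more than in either single mutant. An instructor who piloted lin-35 alone, hoping for half-maximal arrest, would abandon a good assay.

These expectations belong to the complete procedure. Equalize the cultures by OD600 before mixing them 2:1. Grow the worms on OP50 at 20°C and transfer first-day gravid adults to the mixture for 24 hours. Collect eggs for 4 hours on fresh plates of the same food, remove the adults, and hold the plates at 20°C. Count arrest once the matching genotype on vector has reached adulthood.

The weaker food probably explains some of the fall from saturation, although the briefer, later exposure may explain much of it. Before adjusting the mixture, compare lin-35 on 100%, 67% and 25% culture and vector under one schedule. Use fine steps if arrest collapses between the first two, and wider steps if it remains high at both.

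For this class, retain the low baseline and give each group both singles and the double.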